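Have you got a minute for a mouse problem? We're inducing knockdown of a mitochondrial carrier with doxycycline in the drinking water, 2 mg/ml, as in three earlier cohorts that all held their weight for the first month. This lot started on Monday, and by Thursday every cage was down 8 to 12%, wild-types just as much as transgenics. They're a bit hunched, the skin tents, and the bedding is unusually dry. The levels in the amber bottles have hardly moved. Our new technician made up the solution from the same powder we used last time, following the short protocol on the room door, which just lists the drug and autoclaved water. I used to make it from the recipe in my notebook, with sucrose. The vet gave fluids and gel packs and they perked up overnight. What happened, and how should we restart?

The sucrose was almost certainly left out. Doxycycline at 2 mg/ml is bitter, so the mice stopped drinking and became dehydrated, which explains the full bottles, dry bedding and equally affected wild-types. Ask the technician to confirm, making clear that the fault lay with the door protocol.

Put them on plain water now, if they aren't on it already, and check that the sippers flow. Then agree a restart with the vet along these lines:

- Wait until they are back to baseline weight and have been drinking normally for several days, which will probably take about a week.
- Use your notebook recipe, since it has worked three times. The usual mix is 2 mg/ml doxycycline with 5% sucrose, or 2 g and 50 g per litre, added once the autoclaved water has cooled.
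- Keep the amber bottles and replace the solution every two to three days, because sugar water grows microbes.
- Weigh mice and bottles daily for the first week. Expect roughly 3 to 5 ml per adult per day, often more with sucrose. A bottle on an empty cage will show how much is lost to drips.
- Remove the gel packs at restart, if the vet agrees, as mice will use them instead of the bottle and get less drug.
- Set a stopping rule, such as intake halving or 5% weight loss, at which you restore plain water and call the vet.

If they still refuse, they may have learned to avoid the taste. Offer sucrose alone for two days, then step the dox up through 0.5 and 1 to 2 mg/ml. The fallback is dox chow, commonly 625 mg/kg, though you would need to recheck knockdown.

The cohort should still be usable. They took in very little drug, so count induction from the restart at full dose and record the episode. Before anyone makes another batch, replace the door sheet with the complete recipe.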